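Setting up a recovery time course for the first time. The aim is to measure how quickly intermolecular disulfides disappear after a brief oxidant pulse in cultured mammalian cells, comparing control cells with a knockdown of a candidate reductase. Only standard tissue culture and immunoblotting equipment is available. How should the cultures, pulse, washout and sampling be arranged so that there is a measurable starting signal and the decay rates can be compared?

Seed one dish per time point, with control and knockdown equally confluent at about 80%, and confirm the knockdown. Pilot 50 to 500 µM fresh H2O2 for five minutes in pyruvate-free medium, choosing the lowest dose giving clear, unsaturated bands. If signal is weak, try 250 µM diamide, or both grow and pulse cells in low-glucose (1 g/L) medium. High glucose may hide disulfides, probably by supplying NADPH for their reduction. Many targets still respond, so compare both media.

Pulse, rinse twice quickly and add warm medium, matching glucose between lines. Collect untreated cells and 0, 2, 5, 10, 20, 40 and 60 minutes after washout. Stop each with cold PBS containing 50 mM fresh NEM, then lyse with NEM to prevent thiol exchange.

Run nonreducing blots with a DTT control. Quantify the disulfide-linked fraction, subtract baseline and normalize to each line's time zero, since knockdown may raise the starting signal. Compare half-lives across three independent experiments, sampling earlier if recovery is fast.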